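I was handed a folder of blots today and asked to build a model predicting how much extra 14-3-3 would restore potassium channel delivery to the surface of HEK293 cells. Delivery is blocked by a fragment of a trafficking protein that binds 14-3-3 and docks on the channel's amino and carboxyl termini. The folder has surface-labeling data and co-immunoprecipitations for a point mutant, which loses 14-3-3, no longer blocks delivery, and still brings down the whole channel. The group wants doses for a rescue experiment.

Any dose I calculate assumes that the fragment makes 14-3-3 scarce, and that assumption rests on the mutant having lost only one interaction. The whole-channel lane cannot tell me that. With two docking sites, I could get a healthy band after one had failed. If the fragment really works by covering a channel terminus, extra 14-3-3 might rescue nothing.

My first and most important request is therefore another blot. I need wild-type and mutant fragments against the whole channel and against channels missing each docking region singly, with comparable inputs. Wherever wild type binds a deletion, the mutant should bind it too. I must specify the fragment used for surface labeling, because a clean result with a shorter domain might not carry over.

I also need to know which docking site belongs in the model. We can spoil the fragment's two channel-binding surfaces one at a time and measure delivery. If it still blocks with one spoiled, I must not count that as support for sequestration, as it can still hold the other terminus.

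After that I want truncations, each tested for channel binding, 14-3-3 binding and blockade. A piece that blocks without 14-3-3 would undermine a simple depletion model, though I could not rule out a role for 14-3-3 in the parent fragment.

The last check is whether a channel missing the suspected region ignores the fragment. It has to reach the surface measurably in the same cells without the fragment. An unrelated protein that needs 14-3-3 for export will show whether the disturbance is general.

If both contacts hold, I will build the model around 14-3-3, with separately measured affinities, since these blots give neither binding constants nor proof of direct contact. If one fails, I will tell the group that the block may need 14-3-3, that contact or both. Today I can only say that the residue matters, so the doses will wait.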